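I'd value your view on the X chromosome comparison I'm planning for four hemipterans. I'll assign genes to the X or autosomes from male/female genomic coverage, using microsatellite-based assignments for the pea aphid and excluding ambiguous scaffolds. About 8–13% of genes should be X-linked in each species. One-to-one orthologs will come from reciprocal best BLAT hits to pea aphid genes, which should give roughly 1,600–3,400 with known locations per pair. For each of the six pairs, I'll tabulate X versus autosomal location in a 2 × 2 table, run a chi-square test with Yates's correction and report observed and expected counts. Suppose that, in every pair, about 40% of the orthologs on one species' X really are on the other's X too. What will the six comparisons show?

All six should show a highly significant excess of shared X-linked genes, roughly three to five times the chance expectation.

Take a small comparison, with 1,600 orthologs and 10% on each X. Independence predicts 16 shared X-linked genes, whereas you would see about 64. Could Yates's correction hide that? It only trims each cell's deviation from 48 to 47.5, leaving chi-square at roughly 175 against a 5% threshold of 3.84. Even with 8% on each X, the expected count is about ten and the observed about fifty. Larger ortholog sets strengthen the result, so keep the test as planned. It will support partial conservation of X gene content across these species.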